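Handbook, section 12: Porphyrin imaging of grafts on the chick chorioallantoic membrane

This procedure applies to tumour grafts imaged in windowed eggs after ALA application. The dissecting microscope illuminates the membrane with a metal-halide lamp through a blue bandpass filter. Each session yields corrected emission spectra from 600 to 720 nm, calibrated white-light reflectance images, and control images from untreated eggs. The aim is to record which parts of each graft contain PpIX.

1. Model every spectrum as nonnegative amounts of PpIX and its photoproducts, plus b₀ + b₁(λ − 660)/60. Fitting them together separates peaks from background.

2. **Leave b₀ and b₁ unrestricted in sign.** Although autofluorescence declines across this range, reflected lamp leakage can tilt the total upward. Dark subtraction does not remove it. Demanding a decline inflates uncertainty and probably suppresses weak PpIX.

3. Examine residuals from untreated eggs and wet highlights. A line is only a working approximation, especially if the lamp has emission peaks. Include curvature or a measured leakage spectrum only where a repeatable pattern remains.

4. Calculate s²(AᵀA)⁻¹, where s² is residual variance and A is the design matrix. This supplies each pixel's 99.99% confidence half-width h for the PpIX amplitude a.

5. Draw pixels with opacity max(0, 1 − h/a), using zero if a is zero. Blood raises the detection limit, so one concentration threshold cannot suit both vessels and pale graft.

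6. Verify performance with a contact probe and with dilutions against matched blanks, requiring contrast-to-noise above three. The method has had little testing across instruments.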